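An algal physiologist would naturally assume that stored cells with a good dark-adapted fluorescence ratio are photosynthesising. They may have no measurable electron transport, because the ratio reports potential efficiency without testing sustained work in the light.

Fly larvae with weakened hormone synthesis can complete one moult when fed cholesterol, probably by using residual enzyme activity. This looks like rescue until they stall before the next stage. Both tests stop short of the hardest requirement, and so both are too optimistic.

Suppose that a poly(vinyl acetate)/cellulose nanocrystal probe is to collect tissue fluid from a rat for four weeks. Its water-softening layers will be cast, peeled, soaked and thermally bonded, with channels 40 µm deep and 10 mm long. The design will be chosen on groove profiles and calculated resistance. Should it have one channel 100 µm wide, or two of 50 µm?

The profile, like the fluorescence ratio, reports only potential. On that basis the wide channel wins, since it offers less resistance. Even good flow on the bench would be just the first moult, with weeks in wet tissue to come. There the film is soft enough for the roof to stick to the floor, and the apparently better probe would probably yield nothing.

Choose the two 50 µm channels, and change the fabrication too, because simply cast grooves lose 50–75% of their depth during soaking and bonding. Heat-press the dried film on its mold at 90 °C for an hour before demolding. This doesn't save 100 µm implants from collapse, but 50 µm ones can stay open for weeks. That limited evidence concerns delivery, so confirm collection in a pilot implant.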